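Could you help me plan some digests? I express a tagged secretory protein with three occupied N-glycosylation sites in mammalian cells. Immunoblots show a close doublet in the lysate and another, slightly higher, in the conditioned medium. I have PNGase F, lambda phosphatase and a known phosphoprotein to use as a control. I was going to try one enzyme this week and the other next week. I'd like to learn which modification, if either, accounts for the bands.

Run them in one experiment, and above all include a tube that receives both. Each enzyme alone can leave a doublet standing even when phosphate accounts for the whole gap. Glycans may conceal the mobility difference, or the phosphate may be out of reach until the protein is unfolded and stripped. Your control could shift perfectly in either case.

1. Prepare lysate and medium with EDTA-free protease inhibitors and no phosphatase inhibitors. Exchange the medium into a phosphate-free buffer.
2. Heat each in 0.5% SDS and 40 mM DTT for 10 minutes at 95 °C. Cool, then dilute twofold into HEPES buffer at pH 7.5, with NP-40 at 1% final.
3. Divide each into mock, phosphatase, PNGase F and combined tubes.
4. Add PNGase F where required, and hold all tubes at 37 °C for an hour.
5. Bring all tubes to 1 mM manganese chloride, add phosphatase where required, and incubate at 30 °C for 30 minutes. Test your control in this same mixture.
6. Run each set in adjacent lanes, choosing the gel for the deglycosylated size.

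Read the lysate and medium independently, since their doublets may have different origins. Follow the spacing, paying most attention to the combined lane beside the PNGase F lane.

A pair united by PNGase F alone reflects N-glycans. One united by phosphatase, even if only in the combined lane, probably reflects phosphorylation. One that persists after both reactions have finished makes proteolysis, O-glycans or another start site more plausible, although some phosphates resist removal.

If you see collapse, quantify it. The remaining band should contain approximately both signals, or you may be seeing degradation. Repeat with phosphatase inhibitors, which should preserve the pair, then confirm with site mutants or mass spectrometry.

This precaution rests on narrow evidence, so I can't predict your outcome. These gels will also miss any phosphate that doesn't alter migration.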